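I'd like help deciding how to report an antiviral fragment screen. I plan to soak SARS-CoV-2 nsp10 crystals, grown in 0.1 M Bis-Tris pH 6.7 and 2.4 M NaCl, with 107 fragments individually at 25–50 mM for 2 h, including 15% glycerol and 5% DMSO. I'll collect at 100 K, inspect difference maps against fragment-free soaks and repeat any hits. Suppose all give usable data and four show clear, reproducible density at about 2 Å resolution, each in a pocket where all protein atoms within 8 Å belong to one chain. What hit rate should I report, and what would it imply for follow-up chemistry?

Fragment soaking was developed for robust crystals with open solvent channels, and it relies on accessible pockets that resemble those of the dissolved protein. These crystals evidently tolerate the procedure, since every soak gives usable data. Reproducible density absent from fragment-free soaks also argues against mistaking glycerol, DMSO or buffer for a hit.

The main concern is that a neighbouring molecule in the lattice might complete a pocket that does not exist in solution. That would require contacts within roughly 4 to 5 Å of the fragment. Here, all protein atoms within 8 Å belong to one chain, so, with symmetry mates counted as separate molecules, no neighbour is close enough. Longer-range electrostatic help would be strongly screened by 2.4 M NaCl.

The method also assumes that binding in the soak carries over to ordinary buffer. High salt can favour hydrophobic contacts and weaken ionic ones, and 25–50 mM fragment reveals even millimolar binders. This limits what can be said about potency, but it is normal for such a screen and does not undermine the observed poses.

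The result should be reported as 4 of 107, a crystallographic hit rate of 3.7% under the stated conditions. That is an ordinary, useful yield, giving four credible starting points in pockets formed by nsp10 itself. Follow-up should measure solution affinity by NMR or thermophoresis, test close analogues, and grow or merge the fragments using their poses. Sites at or near the nsp14 or nsp16 interfaces deserve priority, with inhibition and antiviral activity still to be established.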